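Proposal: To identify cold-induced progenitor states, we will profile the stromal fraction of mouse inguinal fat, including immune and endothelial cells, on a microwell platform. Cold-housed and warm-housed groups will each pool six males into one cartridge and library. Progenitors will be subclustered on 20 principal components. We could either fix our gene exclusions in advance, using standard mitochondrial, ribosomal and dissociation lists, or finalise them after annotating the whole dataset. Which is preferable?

Review: Fixing choices early has merit, but each arm here depends on a single technical run. A run can bias measurements that belong to no familiar nuisance category, and a list built from such categories will pass them straight through. Progenitors might then group by cartridge, inflating the apparent effect of cold.

I favour the second option, with its rule written down now. In mouse droplet data, standard lists overlook Cmss1 and Cdk8, which can be elevated in all cell types of one library and warrant exclusion just as Gm42418 and Malat1 do. I can only suspect the same of microwells, though omitting all four from PCA is cheap.

Specify that, before subsetting, you will compare libraries within progenitors, endothelium and each major immune type, flagging changes above twofold that agree in direction everywhere. Preserve coherent programs, because cold has systemic effects. Take the remaining, unrelated genes out of the variable features, keep their counts, and show the progenitor clustering both with and without them.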